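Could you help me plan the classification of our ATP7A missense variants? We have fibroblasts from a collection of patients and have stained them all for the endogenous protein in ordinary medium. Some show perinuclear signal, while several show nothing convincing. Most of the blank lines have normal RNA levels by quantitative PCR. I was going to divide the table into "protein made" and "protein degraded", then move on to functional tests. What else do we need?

Your most important addition is a Western blot of the blank lines. Microscopy detects endogenous ATP7A largely because the protein crowds into the trans-Golgi network. Even healthy cells become faint when copper disperses it, so your table would overstate protein loss. Where RNA is normal, assume provisionally that the protein is present but dispersed.

First, repeat the staining with a Golgi marker under two conditions, copper chelation with bathocuproine disulphonate and copper loading. Include healthy and ATP7A-deleted fibroblasts. Score Golgi signal that disappears with copper as regulated trafficking, persistent signal as trapping, and no signal in either condition as unresolved.

Second, blot every unresolved line beside those controls at equal loading. Lysis removes the effect of location, so a normal band tells you that the protein is there but cannot concentrate in the Golgi. Keep these lines for work on trafficking and retrieval.

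Third, for weak or absent bands, quantify the transcript and sequence RT-PCR products spanning the variant exon. You need both, since a skipped exon can hide behind a normal RNA level.

Fourth, suspect instability where protein is reduced and RNA passes both checks. Grow those cells at 30 °C and 37 °C and compare them on the same blot. An increase at 30 °C supports defective folding.

Fifth, express each variant cDNA in yeast lacking the copper pump Ccc2. Verify expression and test growth under iron limitation. Because cDNA bypasses splicing, rescue does not show that the patient's cells produce active protein.

Dispersed variants tend to retain activity and accompany milder disease, while trapped ones tend to be inactive and severe. These patterns come from few lines and cannot predict a patient's course or response to copper. Confirm any claim of vesicular or surface residence by fractionation or surface labelling, and do not assume that this reasoning covers truncating variants.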